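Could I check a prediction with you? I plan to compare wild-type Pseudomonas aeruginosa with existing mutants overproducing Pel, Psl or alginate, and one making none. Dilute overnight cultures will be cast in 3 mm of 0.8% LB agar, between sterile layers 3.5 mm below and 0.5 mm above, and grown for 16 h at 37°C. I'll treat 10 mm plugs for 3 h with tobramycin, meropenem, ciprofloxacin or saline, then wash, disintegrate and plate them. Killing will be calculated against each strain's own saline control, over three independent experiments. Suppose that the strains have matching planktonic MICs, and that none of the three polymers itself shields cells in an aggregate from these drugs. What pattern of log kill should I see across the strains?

My first expectation is about the same log kill in all five strains for any one drug, since they are equally susceptible and the polymers give no protection.

What could undo that is physiology, because an MIC describes growing cells. After 16 hours in agar, much of the population will be short of oxygen and barely growing, which blunts all three drugs. If one strain ended up with a much larger dormant fraction, it would survive better without any shielding.

Is that likely here? The gel holds each founder's descendants together whether or not they make polymer, so even the non-producer will form aggregates. With matched inocula, all strains sit at the same depth, draw on the same nutrients and should run into similar oxygen limits well before treatment. Making extra polymer may cost some growth, but that should be modest beside the slowdown they all share. Differences in final yield or ease of dispersal largely cancel against each strain's own saline control.

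So the first expectation holds. You should see similar killing across the strains within each drug, with no consistent advantage for the overproducers and no extra sensitivity in the non-producer. Killing will probably be weaker than in growing broth cultures, and the drugs can differ from one another. Meropenem will probably kill least because it depends most on growth, with the order of tobramycin and ciprofloxacin depending on your doses.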